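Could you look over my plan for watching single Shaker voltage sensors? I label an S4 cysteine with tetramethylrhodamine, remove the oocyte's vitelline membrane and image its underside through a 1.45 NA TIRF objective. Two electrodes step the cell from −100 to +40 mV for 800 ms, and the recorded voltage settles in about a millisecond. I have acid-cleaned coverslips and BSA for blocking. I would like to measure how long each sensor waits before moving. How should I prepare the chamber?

Replace the BSA with a cushion of high-molecular-weight polyethylenimine (PEI). Naked membrane seals to glass, so the patch you image can charge ten or more times slower than your electrodes suggest, inflating every waiting time. BSA reduces sticking but leaves little room for current. Although a polycation sounds like glue, PEI holds the membrane on a saline-filled layer thin enough for TIRF.

1. Keep piranha-cleaned, well-rinsed coverslips underwater. Dry one with nitrogen just before use and add a cured silicone chamber.
2. Fill it for 30 minutes with PEI (molecular weight about 750,000) at roughly 8.6 mg/mL in recording saline, pH 7.4.
3. Rinse thoroughly with saline, keep it full and settle the oocyte in.
4. Record di-8-ANEPPS responses beneath spare oocytes, with and without coating. Charging should be several times faster than your shortest waits. Otherwise, adjust the coating or shrink the contact.
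5. Confirm that single spots remain visible and average to the macroscopic signal.

Submillisecond clamping on PEI is unproven, so verify your fastest kinetics with cut-open fluorimetry.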